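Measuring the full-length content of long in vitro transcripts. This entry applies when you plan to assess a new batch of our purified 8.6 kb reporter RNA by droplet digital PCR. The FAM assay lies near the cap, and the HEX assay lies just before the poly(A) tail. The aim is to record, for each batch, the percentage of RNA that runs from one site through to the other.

1. Use one-step RT-ddPCR, adding RNA directly to the mix before forming droplets. This choice has the greatest effect. With two regions it can approach the electrophoresis value, whereas cDNA prepared beforehand with random hexamers or oligo(dT) can cut the apparent intact share by half or more.
2. Limit the panel to the two end assays. With four regions, the one-step kit can leave some undetected, for reasons that remain unsettled.
3. Select a nearly intact reference batch by electrophoresis. Laboratories do not all obtain the same results, so the workflow must be qualified on our bench. The reference needs both sites at their real separation. Its quality matters because fragments that lack a priming site escape counting and can conceal losses.
4. Dilute it until well under 20% of droplets are positive. Crowding makes unrelated fragments look joined.
5. Run replicate wells following the kit instructions, with a control lacking reverse transcriptase. Leftover DNA template carries both sites and would pass for whole RNA.
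6. Apply the Poisson correction. Let P be −ln of the fraction of droplets without FAM, Q be −ln of the fraction without HEX, and R be −ln of the fraction with neither. The intact percentage is 100 × (P + Q − R) divided by the mean of P and Q.
7. Set that figure beside the electrophoresis estimate. Agreement qualifies the workflow.
8. If the droplet figure is much smaller, examine the reference again, because a molecule missing a little of one end can still migrate as full length. If the reference holds up, linkage is being lost in the assay, although this test cannot say how. Change the workflow or priming and repeat the qualification.
9. Measure new batches under the conditions that passed, and enter their corrected percentages in the batch record.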